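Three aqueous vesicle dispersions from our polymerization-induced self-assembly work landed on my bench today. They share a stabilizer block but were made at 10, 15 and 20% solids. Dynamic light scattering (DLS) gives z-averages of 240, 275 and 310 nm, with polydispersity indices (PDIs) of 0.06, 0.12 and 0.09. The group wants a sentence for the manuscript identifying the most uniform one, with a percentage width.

It is tempting to pick the 10% batch and quote √0.06, about 24%. But PDI comes from slight curvature in an intensity-weighted decay. That batch could be broad and contain faintly scattering spheres, while a few aggregates could have pushed the best batch to 0.12. The sentence has to wait.

First I will look at all three by transmission electron microscopy, since small spheres can escape X-ray fits too. Then I need small-angle X-ray scattering at about 1% w/w, reaching below q ≈ π/R, where R is the mid-membrane radius. Several fringes would suggest a narrow distribution.

I will fit a vesicle model with separate Gaussian distributions for R and membrane thickness T, fixing the stabilizer's radius of gyration at Rg = √(contour length × Kuhn length/6). Instrumental smearing must be included, or it will masquerade as breadth.

The manuscript gets σR/R, the radius standard deviation over its mean, with roughly 15% counting as relatively narrow and 30% as broad. Comparing 2(R + T/2 + 2Rg) with each z-average will check the size only.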